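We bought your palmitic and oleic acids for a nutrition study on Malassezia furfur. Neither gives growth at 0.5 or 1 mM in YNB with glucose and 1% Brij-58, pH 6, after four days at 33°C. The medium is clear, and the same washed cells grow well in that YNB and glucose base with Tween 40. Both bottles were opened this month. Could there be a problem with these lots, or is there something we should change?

A problem with both lots is unlikely. The more probable cause is the Brij-58. It works for Saccharomyces fatty acid synthase mutants, but M. furfur can fail to grow on either acid in it, and lowering its concentration does not help. Whether it inhibits the cells or fails to deliver the acids is unclear. Your Tween control shows that the cells and base work, and the clear medium argues against precipitation.

We suggest starting with the first change, then trying the others if growth stays poor:

1. Replace Brij-58 with 1% Tergitol NP-40 (a different product from Nonidet P-40), in which 0.5 to 1 mM of either acid should support growth. Prepare 5 to 10 mM stocks in 10% Tergitol, dispersing palmitic acid at about 70°C, and dilute tenfold into warm medium. Strains may differ, so run your Brij medium alongside. If growth is weak, try 2, 4 and 6 mM. Include cell-free blanks, since higher doses may turn cloudy.

2. Check whether the detergent inhibits your strain by adding 1% to the working Tween 40 medium. If growth drops, use fatty acid free BSA, at about three to five fatty acid molecules per albumin.

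3. Check for inhibition by the acids by adding each at 1 mM to the Tween 40 medium. If either suppresses growth, try 0.1 to 0.25 mM with repeated feeding. Hold the pH at 6 with 50 mM MES, because YNB is poorly buffered and acidity can increase fatty acid toxicity.

4. Try the two acids together at 2 mM each in Tergitol. Tween 40 contains other fatty acids besides palmitate, and your strain may do better on a mixture.

Start at an OD600 of about 0.1 and follow growth for seven days, with a Tergitol-only control, which should not sustain growth. Confirm positives through a second passage, since stored or carried-over lipid can support some initial growth. If free acids still fail, Tweens 40 and 80 offer an approximate comparison of palmitate and oleate.

If one acid remains inhibitory at low doses, compare it with another lot. Should that lot work, send us the lot numbers and results so we can investigate. Meanwhile, keep the oleic acid in dark aliquots at minus 20°C to limit oxidation.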